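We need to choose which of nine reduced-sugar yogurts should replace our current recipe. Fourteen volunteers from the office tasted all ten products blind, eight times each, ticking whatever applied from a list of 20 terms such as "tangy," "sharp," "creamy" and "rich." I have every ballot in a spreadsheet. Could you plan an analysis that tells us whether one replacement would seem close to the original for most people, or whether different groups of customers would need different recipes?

Most people would start by grouping tasters whose term frequencies correlate. That can create false customer groups. Someone who calls extra acidity "tangy" gets separated from someone who calls it "sharp," although both notice the same change. Subtracting each term's average leaves that change in different columns.

Instead, make a yogurt-by-term table of tick proportions for each taster. Run a centered, unstandardized principal component analysis on each, keeping 95% of the variance. Calculate Euclidean distances between yogurts from the scores, and divide by that taster's largest distance. Then correlate the 45 unique distances, without the diagonal, between every two tasters.

Look for groups in these correlations. Before believing that someone differs, correlate distances from random halves of their ballots, since they may simply be noisy. If one obvious split dominates the matrices, recalculate agreement within the cluster containing your current recipe.

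If tasters agree, average their scaled matrices and shortlist the yogurts nearest the original. Otherwise, do so by group. This approach has had little validation, so confirm the shortlist with direct difference ratings.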